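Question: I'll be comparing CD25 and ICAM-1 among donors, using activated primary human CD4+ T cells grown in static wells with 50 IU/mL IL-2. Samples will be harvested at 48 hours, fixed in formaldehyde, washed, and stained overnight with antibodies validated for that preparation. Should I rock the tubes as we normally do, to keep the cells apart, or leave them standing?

Best answer: Prolonged motion before a measurement is worth thinking about, because separating cells can change the very state you want to record. Days of gentle agitation can lower both of your markers on activated CD4+ cells, even with added IL-2, perhaps because signals between neighbours are lost. It isn't a consistent finding across labs, so people who shake live cultures should check it against static ones.

For that to happen, though, the cells must be alive and able to adjust their surface proteins. Yours will spend their whole culture period undisturbed and reach the rocker already fixed, with no signalling left to interrupt.

Rock the tubes as usual. It keeps the cells suspended and evenly exposed to antibody, and your normal staining controls are enough.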